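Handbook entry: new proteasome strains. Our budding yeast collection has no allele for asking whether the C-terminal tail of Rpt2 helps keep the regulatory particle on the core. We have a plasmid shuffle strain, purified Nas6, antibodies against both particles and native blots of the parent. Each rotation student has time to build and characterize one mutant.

1. Delete all three HbYX residues. Removing only the last sensitizes Rpt3 and Rpt5 mutants to Nas6, but leaves Rpt2 looking normal, so a negative would settle nothing.
2. Do not soften the allele to protect yield. The full deletion is viable and leaves enough 26S.
3. Treat mutant and parent extracts, in 1 mM ATP and 5 mM magnesium chloride, with 0, 0.1 and 1 µM Nas6, because weakened particles can stay assembled until challenged.
4. Blot native gels for loss of doubly capped proteasomes and gain of free regulatory particle. Compare closely with untreated lanes, since Rpt2 responds modestly.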